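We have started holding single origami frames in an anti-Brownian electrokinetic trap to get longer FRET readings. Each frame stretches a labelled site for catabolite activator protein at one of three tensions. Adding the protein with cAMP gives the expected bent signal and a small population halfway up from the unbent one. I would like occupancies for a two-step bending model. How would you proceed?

First trap the labelled duplex without its frame, keeping protein, cAMP and event selection the same. Your halfway population could be background requiring both origami and protein, which a two-step model would mistake for bending.

Next compare tensions, a slack frame, another site and another bending protein. If it persists throughout but vanishes off the frame, lock its Gaussian area at the value from your clearest normalised histograms. Report bent area divided by bent plus unbent area, and test nearby locked values. If it remains off the frame or tracks tension, let it vary and investigate its origin.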